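A blocker reports the sum of its actions, whichever one we bought it for. Ranolazine inhibits a current that prolongs the heart cell's electrical impulse, yet in mice the impulse grows longer, probably because other currents are affected. Confirming that a drug reaches its target therefore doesn't validate the interpretation.

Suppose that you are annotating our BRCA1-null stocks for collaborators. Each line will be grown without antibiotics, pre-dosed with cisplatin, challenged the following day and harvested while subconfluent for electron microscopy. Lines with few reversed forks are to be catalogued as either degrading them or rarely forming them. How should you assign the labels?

The tempting shortcut is to block destruction and see what returns, but anything else the blocker changes would also count as destruction. Mirin would be our ranolazine, and the other current would be gap-forming repriming, which pre-dosing favors. Lines that seldom reverse forks could be mislabeled as degraders. A more selective drug helps in heart cells but may not here, since MRE11 itself acts in both pathways.

Because mirin suppresses detectable gaps and may turn repriming forks toward reversal, never assign a label from rescue alone.

1. Measure tract shortening in matched DNA fibers, with challenge alone as the positive control.
2. Score reversal without mirin in BRCA1-restored partners, with and without pre-dosing.
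3. Count daughter-arm gaps, excluding those at the junction.
4. Enter "degraded" when mirin rescues both tracts and reversal. Enter "rarely formed" when tracts are intact, gaps rise and reversal falls in the partner.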